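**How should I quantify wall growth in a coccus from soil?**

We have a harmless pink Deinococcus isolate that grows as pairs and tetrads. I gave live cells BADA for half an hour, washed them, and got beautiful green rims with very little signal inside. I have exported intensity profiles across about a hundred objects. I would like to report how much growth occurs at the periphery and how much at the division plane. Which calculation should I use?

Add a membrane counterstain and locate the septa before calculating anything. In live D. radiodurans, a pulse like yours labels the outer wall and leaves septa essentially dark even though they grow. An intensity ratio would wrongly assign nearly all growth to the rim. The evidence is narrow, so you must check whether your isolate behaves similarly.

Try 15 µM Nile Red during the last 15 minutes of labeling, wash, and examine each channel. Red partitions without green signal are septa that BADA missed.

If you find them, use that contrast to measure lengths. Image one aliquot immediately and another after one measured doubling without dye. Select about 40–50 newly separated, symmetric pairs per time across independent cultures. Compare one starting cell's green wall and red-only septum with the corresponding stretches around a daughter pair's exterior, leaving out the newest septum. Apply a Mann–Whitney test to each length. Added green length indicates peripheral expansion, and added red-only length indicates expansion of former septum. This requires normal doubling and a label that stays in place.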